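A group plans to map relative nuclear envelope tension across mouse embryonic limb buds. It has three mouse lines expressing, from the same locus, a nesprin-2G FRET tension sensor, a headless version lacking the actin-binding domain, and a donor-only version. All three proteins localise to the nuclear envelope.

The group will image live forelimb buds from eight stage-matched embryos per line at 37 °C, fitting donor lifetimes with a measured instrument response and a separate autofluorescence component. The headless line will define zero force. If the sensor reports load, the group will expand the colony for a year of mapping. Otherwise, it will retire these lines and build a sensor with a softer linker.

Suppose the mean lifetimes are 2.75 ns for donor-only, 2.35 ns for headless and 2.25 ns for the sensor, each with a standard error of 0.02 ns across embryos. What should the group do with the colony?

Tension pulls the fluorophores apart, reduces energy transfer and lengthens the donor lifetime, so a loaded sensor should lie between the headless value and the donor-only value. This one lies below both. Against 2.75 ns, I get a transfer efficiency of about 15% for headless and 18% for the sensor. Taken literally, the sensor is under less tension than the construct that defines zero.

I doubt that this is noise. The gap is 0.10 ns with a standard error near 0.03 ns, about three and a half standard errors. The embryos are stage-matched, and the fits account for instrument response and autofluorescence, which makes those unlikely sources. Both constructs also sit well below donor-only, so energy transfer is clearly detectable.

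Does headless really have the lifetime that the full sensor would have without load? A shared locus and envelope localisation do not guarantee equal protein density, packing or conformation. Removing the actin-binding domain could change any of them. If the full sensor clusters more tightly, its donors can transfer energy to acceptors on neighbouring molecules, shortening the lifetime regardless of force. Compression of the linker is conceivable too, but these three means cannot distinguish it from such an offset.

An offset of unknown size undermines both choices. If the unloaded sensor actually sat at 2.10 ns, then 2.25 ns would reflect real tension, and retirement would discard a working tool. If it sat at 2.25 ns, the group could spend a year mapping protein packing. A softer linker, judged against the same kind of control, could inherit the same ambiguity.

I am fairly confident that headless cannot yet serve as zero, but I cannot tell whether the sensor bears load. I would keep all three lines at maintenance size and image sensor and headless buds before and after acutely relaxing actomyosin. A lifetime drop confined to the sensor would support load reporting, while no change despite effective relaxation would favour rebuilding. Until that comparison is done, the group should neither expand nor retire the colony.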